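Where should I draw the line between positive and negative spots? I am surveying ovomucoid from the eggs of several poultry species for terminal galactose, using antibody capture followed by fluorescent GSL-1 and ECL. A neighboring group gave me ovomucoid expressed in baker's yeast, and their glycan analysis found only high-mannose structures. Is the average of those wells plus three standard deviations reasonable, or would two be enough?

The choice of control matters more than the multiplier. High-mannose yeast protein can bind ECL, GSL-1 and EEL, sometimes giving stronger ECL and GSL-1 signals than galactosylated protein. Your line could therefore sit above genuine positives. Not every lab sees this, so check whether yours rises above buffer-only spots. For the threshold, digest egg ovomucoid with β1-4-galactosidase for ECL, or α-galactosidase plus α-N-acetylgalactosaminidase for GSL-1. Verify removal and matched capture, then use those wells' mean plus three standard deviations. Count samples that clear this line and lose signal when digested, relative to a mock digest.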